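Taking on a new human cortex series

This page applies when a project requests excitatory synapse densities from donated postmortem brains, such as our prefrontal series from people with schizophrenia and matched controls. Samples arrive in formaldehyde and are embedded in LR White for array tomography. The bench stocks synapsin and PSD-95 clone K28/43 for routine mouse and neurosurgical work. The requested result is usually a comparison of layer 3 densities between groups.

1. Order K28/77, plus K28/74 or K28/37. Our stock clone can go nearly blank on autopsy sections, whereas these relatives from the same immunization still mark synapses.

2. Leave processing alone at first. Lighter fixation puts other targets at risk, and stripping resin harms fine structure.

3. Run dilutions on consecutive 70 nm sections from several project donors. This step matters most, because mouse or surgical controls can look perfect while the study tissue fails. The clone recommendations also rest on limited, descriptive evidence.

4. Include synapsin and an unrelated PSD-95 antibody as a reference. Real puncta generally persist for two sections or more beside a terminal. Disregard lipofuscin, which fluoresces without antibody.

5. Divide the reference-defined synapses each clone detects by tissue volume, and separately by its total puncta. Choose on both numbers, since a clean stain may still miss most synapses.

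6. Stain all groups with the chosen clone and verify any reduction with another, so that a reagent's weakness is not mistaken for pathology.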